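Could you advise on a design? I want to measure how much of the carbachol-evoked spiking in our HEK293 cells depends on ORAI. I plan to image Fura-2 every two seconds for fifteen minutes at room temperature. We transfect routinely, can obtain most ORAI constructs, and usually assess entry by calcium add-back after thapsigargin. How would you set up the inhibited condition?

I would start from the fact that your inhibited condition will define zero, while being validated by a different readout. Suppression usually leaves something behind, and a system that accumulates small inputs can turn that into a large response. Pichia yeast that secrete a protein strongly can stain fully on colony blots even without their inducer, probably because slight expression builds up on the membrane and saturates the stain.

Your calcium stores may be such a collector. If you use a dominant-negative pore mutant, influx too faint for Fura-2 will probably keep recharging them, and you would count the resulting spikes as ORAI-independent.

These mutants can flatten the add-back while only partly inhibiting oscillations. The extent has to be learned for each cell type: ORAI1-E106Q largely stops spiking in HSG salivary cells, but may leave plenty in yours. So build the experiment around a true zero, either ORAI triple knockout or 5 µM Gd3+. Run it beside controls and any mutant in 2 mM calcium, with carbachol titrated so that most controls oscillate. Test surviving mutant spikes with 5 µM Gd3+, and compare both spike frequency and the fractions of oscillating, plateau and nonresponding cells against your zero.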